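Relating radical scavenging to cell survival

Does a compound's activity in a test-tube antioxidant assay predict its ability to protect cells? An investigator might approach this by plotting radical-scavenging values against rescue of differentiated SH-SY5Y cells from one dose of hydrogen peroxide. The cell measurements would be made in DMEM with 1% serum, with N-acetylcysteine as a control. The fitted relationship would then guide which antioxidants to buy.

Such a plot is only as reliable as its zeros. Carnosic acid would appear among the nonprotectors, although in differentiated SH-SY5Y cells it clearly protects against the same peroxide dose in Neurobasal/B27. N-acetylcysteine is effective in both media and therefore cannot certify the zeros. How many other compounds are affected is uncertain, but each would distort the fit.

Remeasure apparent nonprotectors before fitting. Transfer cells a day beforehand into either the original DMEM or serum-free Neurobasal-A with 0.4% antioxidant-free B27. Apply graded peroxide doses around 500 µM for 24 hours with vehicle, compound, 5 µM carnosic acid or 1 mM N-acetylcysteine. Provide vehicle-only, compound-only and cell-free controls, and record WST-1 viability and lactate dehydrogenase release.

For each medium, protection is 100 × (treated injured signal − untreated injured signal) / (uninjured vehicle signal − untreated injured signal). Compare estimates and confidence intervals at equal damage, since equal doses remove about twice as much viability in Neurobasal.

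Count a compound as protective if either medium reveals rescue, and fit each relationship using values from a single medium and injury level.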